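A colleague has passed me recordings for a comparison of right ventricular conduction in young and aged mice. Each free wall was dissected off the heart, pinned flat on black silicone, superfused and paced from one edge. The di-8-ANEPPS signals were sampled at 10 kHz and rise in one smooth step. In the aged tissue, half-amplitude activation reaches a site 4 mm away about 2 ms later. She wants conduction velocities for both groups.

The standard approach is to time each pixel at 50% amplitude, and its weakness is that it assumes a single wavefront. In an intact mouse heart paced from the left ventricle, the thin right wall probably transmits light from the septum. The resulting slow second phase can make the crossing about 2 ms late, which is the size of her difference. With such data I would map the shapes and retime by the derivative before interpreting anything.

These walls, however, are lying on silicone. There is no septum beneath them to contribute a signal, and the well-resolved upstrokes are uniform. The 50% criterion is accurate here, so I'll use it.

I'll interpolate each crossing, build the activation maps and leave out pixels beside the stimulus and cut edges. Then I'll fit local planes to activation time and take speed as the reciprocal of the gradient magnitude. Each mouse will contribute one value, measured along a matching direction, and I'll read a difference between the age groups as a difference in conduction.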